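A microbiologist would naturally assume that two cultures diluted to equal density start equal. Yet Acinetobacter from an unshaken starter builds much more biofilm on glass than it does from a shaken one, probably because signals between the cells had accumulated.

Now take insulin-producing cells from rats. Given a glucocorticoid early in serum-free culture, they divide. After nearly a week's wait they can ignore it, though still alive, and nobody knows why. In both cases, the days before the test help decide its outcome.

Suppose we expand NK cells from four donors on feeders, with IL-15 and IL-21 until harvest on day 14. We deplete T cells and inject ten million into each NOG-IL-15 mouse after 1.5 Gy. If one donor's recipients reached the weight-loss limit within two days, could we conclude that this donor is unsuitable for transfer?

We have matched cell numbers, as the microbiologist matched density, but counting resets nothing. The cytokine flask is our starter culture, and the mouse is our assay. Cells can arrive activated and cause acute, donor-dependent weight loss, probably through what they secrete. Irradiation worsens it. We might therefore discard a usable donor because of our own preparation.

Notice that waiting spoiled the rat cells, whereas here a pause can help. That has to be learned from NK cells themselves: two to four days without any cytokines can prevent the loss while preserving engraftment.

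So wash every donor's cells on day 12 and reseed without cytokines, including IL-15. Lower the irradiation to 0.9 Gy, on day 10. Results elsewhere are mixed, so before judging that donor, compare rested cells, unrested cells and irradiation alone, weighing daily.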